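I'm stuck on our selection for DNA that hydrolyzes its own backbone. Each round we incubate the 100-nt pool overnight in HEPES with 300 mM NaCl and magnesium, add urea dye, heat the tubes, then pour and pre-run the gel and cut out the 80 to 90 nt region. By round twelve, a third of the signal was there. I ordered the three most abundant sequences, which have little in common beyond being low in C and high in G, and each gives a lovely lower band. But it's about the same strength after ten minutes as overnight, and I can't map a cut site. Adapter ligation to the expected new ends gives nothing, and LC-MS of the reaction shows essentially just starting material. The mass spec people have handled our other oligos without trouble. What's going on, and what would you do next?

My best bet is that you've selected sequences that fold into compact, fast-running structures, probably G-quadruplexes. With salt carried over from the reaction, those can refold in urea dye within minutes of cooling, while you pour and pre-run the gel, and stay folded during the run. Full-length DNA running at 80 to 90 nt would then be recovered and amplified every round. That explains the G-rich, C-poor winners, the flat time course, the missing ends and the unchanged mass. I'd believe the LC-MS.

The quickest test is to cut out and elute the lower band, desalt it, heat it in salt-free urea dye with EDTA, and rerun it immediately beside size markers. If it returns to 100 nt, it is a conformer, because a cleaved strand can't regain its length. Alongside, run untreated oligo and one reaction split between your usual handling and the workup below. A fold should weaken or vanish under that treatment.

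If the band stays put and also appears in untreated oligo, consider a synthesis truncation and gel-purify the starting material, although that much should have shown by LC-MS.

If it is folding, I'd restart from the original library or an early round, since round twelve will be dominated by these sequences. Each round, quench with EDTA at twice the magnesium, ethanol precipitate, wash with 70% ethanol, and dissolve in 7 M urea dye with EDTA and no added salt. Have the gel hot first, then heat the samples at 90 °C for five minutes and load immediately. EDTA alone leaves the sodium free, and even lithium can support these folds, so swapping salts won't replace desalting.

Before each incubation, you can also gel-purify the full-length band after a mock treatment without magnesium, to discard fast runners, though any copies that haven't folded will slip through. Better still, require a real new end through adapter ligation, or alternate gel rounds with release from beads. Hydrolysis with magnesium alone is a hard target, so consider a parallel selection with about 1 mM zinc near pH 7. Before ordering more clones, repeat the elution test on the pool and look for both fragments, ideally with a different label on each end. Folding can also grow with time and need metal, so neither proves cleavage.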